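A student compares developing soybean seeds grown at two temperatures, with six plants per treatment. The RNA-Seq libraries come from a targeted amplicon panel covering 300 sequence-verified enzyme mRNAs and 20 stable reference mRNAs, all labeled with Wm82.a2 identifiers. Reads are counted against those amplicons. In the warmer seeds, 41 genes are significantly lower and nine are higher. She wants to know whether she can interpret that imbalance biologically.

Start with what generates a count. For target g in library i, the expected count is s(i) × e(g) × a(g,i), where s is the library's scale, e is amplification efficiency and a is transcript abundance. The reference genes estimate relative s. Dividing by it and comparing the same target across treatments cancels e, leaving the abundance ratio.

That ratio describes gene expression provided the target is an mRNA. In genome-wide Wm82.a2 counts, this condition can fail because dozens of models are ribosomal DNA. Their abundance term is residual rRNA, so unequal rRNA content moves them all in one direction.

Here, every counted target is a verified mRNA amplicon. No ribosomal DNA model has a row in the table, so none can be among the 41 lower genes.

The ordinary analysis therefore holds. Normalize to the reference genes, test with a negative binomial model, adjust the P values and report fold changes. She can interpret the excess of lower genes as a temperature response among the enzymes on her panel.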